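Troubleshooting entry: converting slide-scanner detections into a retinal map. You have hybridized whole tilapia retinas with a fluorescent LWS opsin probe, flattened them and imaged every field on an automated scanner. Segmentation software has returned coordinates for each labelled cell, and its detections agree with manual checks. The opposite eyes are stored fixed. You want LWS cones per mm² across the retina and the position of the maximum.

A hybridized wholemount shows only the cones that stayed attached and took up label. Processing can leave depleted patches beside cleanly labelled cells, which lowers densities and can move the maximum. Scanning every field cannot recover missing cones, and neither can correcting for shrinkage. Take identity from the scans and numbers from the stored eyes.

1. Mount each opposite retina unhybridized, photoreceptor side up, and record the orientation of both eyes.

2. Overlay fluorescence and brightfield throughout the hybridized retina. In intact patches, score which cone type carries LWS and what fraction is positive.

3. Count the unhybridized retina by morphology, using an optical fractionator at about 200 systematic random sites. Tally single cones and double-cone pairs separately. Aim for a coefficient of error below 0.1, and tighten the grid around peaks.

4. Divide each count by frame area in mm². If virtually every pair has one positive member, LWS density equals pair density. Make sure the software does not count both members.

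5. For partial expression, you can multiply pair density by the mean number of positive members per intact pair in the matching region. This is untested, and assumes mirror-image eyes and truly negative unlabelled cells.

6. Smooth with a Gaussian kernel matched to the grid spacing, then locate the maximum.

7. Check that a square mosaic gives about two pairs per single cone. Divide scanner density by morphological density in each region. If the whole cone type expresses LWS, values below one suggest loss or failed labelling, though shrinkage can hide either. Examine dips in brightfield.

The evidence for cell loss as the cause is limited, and there is no general correction factor, so use these ratios to judge your own shortfall. If LWS occupies only a local subset of identical-looking cones, map the detections directly, confirm the pattern in several fish and report densities as probable underestimates. Plot very rare cells as points.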